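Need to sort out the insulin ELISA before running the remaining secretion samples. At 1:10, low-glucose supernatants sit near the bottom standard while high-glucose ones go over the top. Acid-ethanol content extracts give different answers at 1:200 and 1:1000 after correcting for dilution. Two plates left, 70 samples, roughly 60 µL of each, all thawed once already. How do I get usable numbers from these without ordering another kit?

You have enough wells if you give each sample type its own dilution and spend a few strips finding them. My starting guesses are 1:2 for low glucose and 1:40 for high glucose. For the extracts, 1:200 is probably on the flat top of the curve or suffering from acid-ethanol carryover. Both read low, so if 1:1000 gives the higher corrected value and sits mid-curve, favour that. Otherwise, suspect a reading near the blank, pipetting error or insulin sticking to the tubes.

Run a three-strip pilot, with one strip for standards and blank. Use the other 16 wells for two low-glucose samples at 1:2 and 1:4, two high-glucose samples at 1:30 and 1:100, and two extracts at 1:500, 1:1000, 1:2000 and 1:4000. Choose your likely extremes, ideally from leftovers already assayed. Accept dilutions that land within the standards and agree with their neighbour to about 20% after correction.

That leaves 168 wells. Duplicates of all 70 plus two duplicate curves would use about all of them, so I'd run singles on the intact plate with duplicate standards and a few duplicated samples to check precision. Keep the other nine strips for repeats, with a fresh curve and two bridging samples. Check that you have enough calibrator and conjugate for three runs.

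A second thaw is usually fine for insulin. Thaw on ice, mix, spin and keep the remainder at 4°C for next-day repeats. Dilute in kit-compatible diluent containing protein, using low-bind tubes and serial steps of at least 5 µL. Even at 25 µL per well, 15 µL of sample covers a 1:2 single.

If the extracts still disagree, neutralise an aliquot with Tris before diluting and check spike recovery. Rerun low samples neat, and report anything still under the bottom standard as below quantification. Fit the curve as the kit recommends, usually with a four-parameter logistic, and don't extrapolate, since small basal errors badly distort the stimulation index.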